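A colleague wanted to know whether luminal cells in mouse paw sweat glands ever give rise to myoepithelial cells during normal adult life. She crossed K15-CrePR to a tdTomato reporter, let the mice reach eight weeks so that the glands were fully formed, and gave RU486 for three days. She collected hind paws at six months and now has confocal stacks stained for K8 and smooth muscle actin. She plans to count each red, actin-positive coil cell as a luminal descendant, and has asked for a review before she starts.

A lineage label records which cells expressed the driver at induction, and K15 appears to become less selective as sweat glands mature. Induction at postnatal days 5 to 9 (P5–P9) can label luminal cells alone, whereas adult induction also marks myoepithelial cells, even with a two-day pulse. These divide slowly and persist for months. Any red myoepithelial cell in her stacks may therefore have been red since treatment, and counting it as a descendant could falsely suggest bipotency.

Her sections can still show the fate of the coil as a whole. To answer her original question, she should induce pups and let them age.

1. Pilot a dose suitable for pups, and give RU486 daily from P5 through P9. Keep vehicle controls in separately housed litters.
2. Collect baseline paws at P22, and stain for K8 and smooth muscle actin.
3. For each mouse, use confocal stacks to divide labeled myoepithelial cells by all labeled coil cells. Proceed if this fraction is near zero and luminal labeling clearly exceeds that in vehicle controls. Otherwise, lower the dose within the same window or validate another luminal driver.
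4. Give no more RU486, and collect induced littermates at P180. Collect age-matched vehicle controls too, because adult leak could mark either layer.
5. Compare the endpoint with the baseline, scoring coil, duct and epidermis separately. Consider a fate change only if myoepithelial labeling exceeds what starting contamination and leak could explain.

Results vary among labs, and dose or reporter differences may account for some of the apparent age effect. Her tdTomato may also reveal recombination that LacZ misses. She should check by comparing her P22 baseline with a small adult-induced group carrying the same reporter, collected soon after treatment, in which she should expect label in both layers.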